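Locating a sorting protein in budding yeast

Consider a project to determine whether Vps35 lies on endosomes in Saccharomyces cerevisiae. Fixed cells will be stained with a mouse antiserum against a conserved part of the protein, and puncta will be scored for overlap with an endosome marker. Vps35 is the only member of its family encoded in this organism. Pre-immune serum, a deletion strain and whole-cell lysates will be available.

Antibody staining reports everything a serum binds, and proteins that share a compartment can give indistinguishable patterns. This matters when the specimen contains relatives of the target, particularly if the target is scarce. Even serum raised in a knockout can recognize a paralog that its host expresses, as anti-GGA3 serum does with GGA1 on denaturing blots.

Yeast Vps35 has no paralog. Its conservation across species adds no second family member to the cells on the slide, so there are no relatives to quantify or adsorb against. Ordinary specificity controls suffice.

Blot wild-type and deletion lysates to confirm that the expected band depends on Vps35. Fix and stain both strains together, including pre-immune and secondary-only samples, to reveal unrelated background. Check singly labeled samples for bleed-through, acquire all images at the same settings, and score marker overlap in independent cultures.

If the puncta coincide with the marker and the negative controls are blank, conclude that Vps35 is on endosomes.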